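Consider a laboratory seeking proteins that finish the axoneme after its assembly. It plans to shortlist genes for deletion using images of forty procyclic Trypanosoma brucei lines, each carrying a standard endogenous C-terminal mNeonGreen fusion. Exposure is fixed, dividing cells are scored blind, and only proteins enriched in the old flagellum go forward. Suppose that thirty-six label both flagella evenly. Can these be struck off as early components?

Begin by noticing that the screen rejects candidates for lacking a pattern, after modifying them all in the same way. Whenever a modification can remove the pattern being sought, true negatives and spoiled positives end up in the same pile.

The pattern here is a dim new flagellum. Each construct replaces the gene's 3′ untranslated region (UTR), which often governs expression, and each tag could interfere with interactions that make a protein wait. A late component released from that wait would look like ordinary building material. The shortlist could therefore lose exactly the proteins it was meant to capture, however carefully the images were scored.

Such a loss of asymmetry, with axonemal localisation preserved, occurs when either of two components of ponticuli, bridges within mature doublet microtubules, is tagged C-terminally. Its cause is unproven and its frequency unknown. The thirty-six should thus be recorded as fusions able to enter growing axonemes, with native timing unresolved. Before excluding any, tag it N-terminally with mNeonGreen, preserving its own 3′ UTR, and measure the new-to-old ratio of intensity per unit length. Strike off those with ratios near one in both lines. Retain those whose lines disagree, and resolve them in wild-type cells by antibody staining or, where the structure is identifiable, electron microscopy.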